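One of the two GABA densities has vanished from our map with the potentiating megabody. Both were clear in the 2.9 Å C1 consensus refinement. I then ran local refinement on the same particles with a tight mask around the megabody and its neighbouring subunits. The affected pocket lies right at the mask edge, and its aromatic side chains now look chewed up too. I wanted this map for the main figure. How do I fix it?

Your tight mask is almost certainly the cause. These are the same particles, and the aromatics have degraded along with the GABA, as expected at a mask edge.

Remake the mask around the megabody and the whole extracellular domain, enclosing both pockets. Low-pass filter the starting volume to about 15 Å, dilate by 5 Å and add a soft edge of 10 to 15 Å. Rerun in C1 from the consensus poses, with searches restricted to roughly 5° and 3 Å.

Before launching, inspect the pocket in your current unmasked, unsharpened half maps:

- If GABA is there, masking or filtering of the final map removed it, and repeating the postprocessing with a wider mask may be enough.
- If it is smeared there too, aligning on the megabody region has blurred the pocket, so you need the rerun. Put the rotation centre within the extracellular domain.

Compare the maps at matched sharpening, contoured so that well-resolved side chains look alike.

If the megabody moves too much for one map to show everything well, use the consensus for the main figure and GABA close-ups, with the local map in an interface panel. A composite is also fine if you label it and deposit the contributing maps.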